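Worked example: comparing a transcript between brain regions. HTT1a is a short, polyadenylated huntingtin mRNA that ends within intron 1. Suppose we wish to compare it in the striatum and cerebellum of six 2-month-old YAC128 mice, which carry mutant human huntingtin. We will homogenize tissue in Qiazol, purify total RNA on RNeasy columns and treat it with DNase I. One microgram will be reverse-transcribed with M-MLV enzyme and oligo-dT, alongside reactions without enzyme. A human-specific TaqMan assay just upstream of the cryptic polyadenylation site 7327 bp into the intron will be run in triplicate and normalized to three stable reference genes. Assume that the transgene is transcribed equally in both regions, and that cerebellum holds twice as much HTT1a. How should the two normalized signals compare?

I'll picture an HTT1a molecule, already cleaved and polyadenylated, sitting in the nucleus or cytoplasm. During a prompt dissection it stays inside its cell, with little time to decay. Qiazol then dissolves both compartments and inactivates nucleases, so its processing state is fixed. It is easily long enough to bind the column, and it survives DNase while the transgene DNA is digested. Oligo-dT then anneals to its tail, and M-MLV needs to travel only a short way to copy the assay site, in either brain region.

Beside it I picture an unspliced pre-mRNA carrying the same sequence. Could that be counted too? The reactions without enzyme wouldn't reveal it. However, a nascent transcript has no tail, and intron 1 is normally removed long before transcription reaches the gene's end. Even if it were retained, the tail would lie far beyond the enzyme's reach. This molecule would mainly have to enter by internal priming at an A-rich stretch near the assay site.

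That can happen, but it draws on transient precursors, while every intact HTT1a molecule offers a nearby tail. With equal transcription, I'd expect a similar background in both regions. At a tenth of the striatal HTT1a signal, it would turn 2 into about 1.9, and it would have to equal that signal to give 1.5. I think a minor contribution is likelier in this design.

I expect the normalized cerebellar signal to be about twice the striatal signal, corresponding to roughly one cycle lower ΔCt with efficient amplification.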